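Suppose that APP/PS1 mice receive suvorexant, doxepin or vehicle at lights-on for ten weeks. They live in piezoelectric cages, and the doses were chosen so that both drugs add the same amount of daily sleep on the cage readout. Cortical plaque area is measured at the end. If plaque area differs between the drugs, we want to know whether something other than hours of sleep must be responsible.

Start with how a minute gets labeled as sleep. The floor sensor looks for stillness and regular breathing, which sleeping mice show, but which sedated, awake mice can also show.

Let S be the true sleep fraction, a the fraction of sleep correctly labeled, and c the fraction of wake correctly labeled. The reported fraction is

P = aS + (1 − c)(1 − S).

Its bias is therefore

B = P − S = (1 − c)(1 − S) − (1 − a)S.

A sedating antihistamine such as doxepin can lower c by making wakefulness quiet. With twelve waking hours, losing eight percentage points of c creates about an hour of false sleep, which could be the whole apparent drug effect.

Subtracting vehicle and rearranging gives

true gain = piezo gain − (drug bias − vehicle bias).

Now write this for both drugs and set their piezo gains equal:

suvorexant true gain − doxepin true gain = doxepin bias − suvorexant bias.

Equal readouts thus imply equal sleep only when the biases are equal. Group size appears nowhere, so adding mice cannot help. We need S itself, which leads to the procedure.

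1. Record EEG/EMG alongside piezo in a subset under all three treatments, at the experimental doses and dosing time. If mice receive several treatments, balance the order and allow washout.
2. Score wake, NREM and REM hourly, keeping light and dark summaries separate.
3. Compute B and the true gain for each treatment and phase. Existing evidence is too narrow to supply these values for you.
4. Estimate the between-drug differences in EEG total and NREM sleep. Accept the match only if the confidence intervals exclude differences that are substantial relative to the gain. Otherwise, retune the doses by EEG.

A confirmed match lets you argue that duration alone cannot explain a plaque difference, although sleep depth might. Without one, more true sleep, altered architecture and sleep-independent actions all remain candidates.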